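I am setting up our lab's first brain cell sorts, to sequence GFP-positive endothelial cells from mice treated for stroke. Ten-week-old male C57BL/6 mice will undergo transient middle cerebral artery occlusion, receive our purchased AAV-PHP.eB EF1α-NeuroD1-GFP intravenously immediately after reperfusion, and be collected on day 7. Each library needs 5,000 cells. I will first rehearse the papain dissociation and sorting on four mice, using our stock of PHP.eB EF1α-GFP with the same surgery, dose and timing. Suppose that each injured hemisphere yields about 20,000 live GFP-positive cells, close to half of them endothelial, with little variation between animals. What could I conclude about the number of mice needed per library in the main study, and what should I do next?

Taken at face value, the rehearsal gives 20,000 × 0.5 = 10,000 GFP-positive endothelial cells per hemisphere. Against a requirement of 5,000, that suggests one mouse per library with a twofold margin.

Surgery, capsid, promoter, dose and timing all match, so none is a likely source of discrepancy. Poor endothelial transduction by this capsid would be ruled out by the result itself, and four consistent animals make a lucky estimate unlikely.

The cargo, however, differs. NeuroD1 is a transcription factor that drives neuronal programs, and EF1α will express it in the very endothelial cells being counted. Seven days could be enough to alter their survival or reduce the markers used to sort them. GFP is also often dimmer when it shares a construct with another gene, and a separately produced batch may differ in potency at the same nominal dose. The rehearsal tests none of these risks.

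Their size decides the matter. If the treatment vector gave an assumed 70% of the rehearsal yield, 10,000 × 0.7 = 7,000 cells would suffice. At an assumed 20%, 10,000 × 0.2 = 2,000 cells would mean 5,000 ÷ 2,000 = 2.5, or three mice per library. Both are plausible, so the twofold margin does not settle the number.

The rehearsal would thus validate the dissociation and support one mouse per GFP-only library, but would not establish the number for NeuroD1. Before fixing the cohort size, run three or four mice with the purchased NeuroD1-GFP lot under the same conditions, and set pooling from the lowest number of endothelial cells actually recovered. Record endothelial markers in both GFP-positive and GFP-negative cells, to help distinguish weak labeling from marker loss.

A lower yield than in the rehearsal is more likely than not, but whether it falls below 5,000 cannot be predicted with confidence.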